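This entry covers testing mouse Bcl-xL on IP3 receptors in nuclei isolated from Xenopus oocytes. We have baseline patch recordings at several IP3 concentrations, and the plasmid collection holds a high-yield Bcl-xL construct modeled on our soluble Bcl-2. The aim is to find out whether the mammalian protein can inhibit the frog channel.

A quick negative could be blamed on species when the construct simply lacks its membrane anchor.

1. Make full-length Bcl-xL, because it appears to need the anchor to inhibit IP3R1, although purified Bcl-2 does not.
2. Measure its intact mass, because gels miss tail clipping during expression.
3. Confirm that tens of nanomolar suppress Bax-driven liposome leakage, because folded, unusually stable protein can still be inactive.
4. Patch both forms against vehicle at submaximal IP3, because the anchor evidence is thin and may not extend to frogs.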